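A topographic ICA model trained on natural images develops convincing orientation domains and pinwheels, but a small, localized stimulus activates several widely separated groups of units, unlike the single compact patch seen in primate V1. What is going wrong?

Most likely the model has no global retinotopy. Standard topographic ICA only asks that neighboring units have correlated response energies. That encourages nearby units to share orientation, frequency and position, but nothing stops distant parts of the sheet from covering the same location, even with orthogonal orientations. So your convincing domains may be salt-and-pepper in visual space, in which case the sheet can't be read as a primate orientation map. In V1, coarse retinotopy is laid down by molecular gradients and spontaneous activity before visual experience.

To check, find each unit's receptive field center from a Gabor fit or the centroid of its squared filter in pixel space, including the whitening transform. Plot the units at those centers, colored by orientation and unsmoothed, to see whether the domains survive. Next color the sheet by horizontal position, then by vertical position, and inspect the filters that respond to your stimulus. That separates three possibilities.

1. If the filters are compact but the position maps are patchy, retinotopy is missing. Assign each unit an image location that moves smoothly across the sheet, and retrain with its weights restricted to a window there, or penalized by distance from it. Start with heavily overlapping windows about twice the width of your present filters. Use ZCA or center-surround whitening, since PCA coordinates have no location, and turn off wraparound. Strict orthogonalization can undo the windows, so a soft reconstruction penalty, as in reconstruction ICA, is easier to work with.
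2. If position varies smoothly and the active groups lie on opposite edges, they may be one patch on a torus. Roll the map to center the response, and use open boundaries if you want it to resemble a piece of cortex.
3. If retinotopy is orderly but remote units respond, look for diffuse filters or a preprocessing mismatch. Probe with a small, zero-mean Gabor processed exactly like the training images, and drop more low-variance components if the filters are noisy.

Retinotopic initialization alone is a cheaper thing to try, though the order can drift during training. If constrained ICA still fails, a model with local afferent connections, such as LISSOM or GCAL, builds in coarse retinotopy. After either change, confirm that moving the stimulus moves a single patch, and that similar orientations cluster in visual space more than when shuffled among the same centers. Only then remeasure the pinwheels, which may change because position and orientation now compete for the same sheet.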